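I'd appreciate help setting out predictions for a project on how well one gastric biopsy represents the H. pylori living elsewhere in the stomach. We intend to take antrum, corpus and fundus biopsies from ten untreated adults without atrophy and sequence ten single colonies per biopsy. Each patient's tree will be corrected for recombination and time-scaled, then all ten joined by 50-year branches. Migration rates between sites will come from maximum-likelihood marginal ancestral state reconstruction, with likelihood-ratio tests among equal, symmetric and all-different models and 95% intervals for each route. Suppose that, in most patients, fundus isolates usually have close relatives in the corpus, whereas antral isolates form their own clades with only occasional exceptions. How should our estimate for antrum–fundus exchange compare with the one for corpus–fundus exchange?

I start with what the model sees, which is site labels on the tips of a tree. Fundus isolates interspersed with corpus relatives require repeated changes of label over short branches. Antral clades require only a change near each base, plus the occasional exception.

Could the reconstruction method itself create the ranking? Ancestral assignments can be swayed by uneven sampling and by the rate model, but sampling here is balanced and the contrast is already visible among close relatives. To reverse it, the model would have to infer many hidden antrum–fundus moves that somehow left antral clades intact. I find that unlikely, although the direction of individual moves could well be model-dependent.

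I also wonder about the artificial 50-year branches, since they treat separate infections as one migrating lineage. If migration is appreciable over that span, they largely erase dependence between patients' root states. They could shift absolute rates somewhat, but a handful of deep connections should not outweigh repeated mixing among roughly 300 tips.

So I would predict a clearly lower estimate for antrum–fundus exchange than for corpus–fundus exchange, plausibly severalfold as a rough guess, with its interval perhaps reaching zero. I would expect the equal-rates model to be rejected, while symmetric and all-different models may be hard to separate. These rates describe migration followed by successful establishment, so the pattern fits adaptation to the acid-secreting mucosa shared by corpus and fundus, as well as their proximity. A corpus biopsy should represent the fundus reasonably well, and an antral biopsy considerably less well.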